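Read hastily, a weaker m1A signal means less of that methyl mark on an RNA. But the signal comes from a copying enzyme stumbling, and it stumbles less at some sites, possibly because of folding. Calibrating on an easily detected site would make me undercount another.

My other reading concerned hydrogels printed within a bed of gelatin particles. They can be far softer than castings of identical ink, probably because melted particles leave holes. In both examples, apparent sameness invites reuse of a number that no longer holds.

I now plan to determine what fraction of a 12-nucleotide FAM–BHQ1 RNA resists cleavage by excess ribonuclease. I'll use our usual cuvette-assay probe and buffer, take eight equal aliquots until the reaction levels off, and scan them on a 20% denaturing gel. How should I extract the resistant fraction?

Again, identical material invites me to reuse a calibration under different conditions, dragging my answer toward the old ones. The cuvette is my reference site, or my casting. If its quenching ratio is too large for the gel, I'll magnify the leftover band into a substantial resistant population.

Neither reading predicts the chemistry, but BHQ1 is known to be capable of losing most quenching during denaturing electrophoresis, probably by modification. Intact probe can exceed half the product's brightness.

I'll get my factor from the unstained gel itself, fitting both background-subtracted bands with one first-order rate constant. With product plateau Pmax, starting substrate S0 and substrate plateau C, f = Pmax/(S0 − C). After checking that product plus f times substrate stays constant, I'll report the resistant fraction as f × C/(Pmax + f × C), which is simply C/S0.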